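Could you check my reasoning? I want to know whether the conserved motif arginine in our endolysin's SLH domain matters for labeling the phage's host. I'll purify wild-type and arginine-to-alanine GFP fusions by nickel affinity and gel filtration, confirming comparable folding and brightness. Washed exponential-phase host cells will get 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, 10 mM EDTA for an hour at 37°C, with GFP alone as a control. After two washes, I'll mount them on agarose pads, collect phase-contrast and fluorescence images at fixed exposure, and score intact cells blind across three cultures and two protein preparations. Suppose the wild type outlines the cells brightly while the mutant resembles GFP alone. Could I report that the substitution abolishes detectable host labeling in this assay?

The claim concerns detectable labeling under one set of conditions, so we need to see whether anything besides the substitution could leave one probe bright and the other dark.

A damaged mutant preparation is the obvious candidate. GFP can fluoresce even when its fusion partner is misfolded or clipped off, but we are checking folding as well as brightness, and gel filtration should separate aggregates and substantially shortened products. With matched concentration and fixed exposure, a dim or defective preparation is an unlikely explanation, especially twice over.

The buffer deserves a closer look. An hour in Tris with 10 mM EDTA removes divalent cations and, depending on the host, could permeabilize an outer membrane, loosen a surface layer or encourage autolysis. That might expose binding sites hidden in growing cells. However, both probes meet cells treated the same way, we score intact cells, and bright wild-type outlines would show that the target survives and is accessible. EDTA could affect a claim about untreated cells, but we are not making one. GFP alone also checks whether the treated envelope simply traps protein.

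Could the shared steps affect the two probes unequally? They could, because a weaker binder may show little occupancy at 0.16 µM or fall off during two washes while the wild type stays attached. Removing a positive charge might also change access to the wall or general electrostatic attraction. Those possibilities would matter if we claimed that binding was entirely lost, or that this arginine directly contacts a particular ligand. Here they are all ways in which the substitution could abolish detectable labeling. Likewise, a faint signal below the imaging threshold is already allowed for by the word detectable.

I would go ahead as planned. If the wild type outlines the cells and the mutant resembles GFP alone, we can report that the substitution abolishes detectable host labeling in this assay. I am quite confident that the risk of misleading anyone with that wording is low.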